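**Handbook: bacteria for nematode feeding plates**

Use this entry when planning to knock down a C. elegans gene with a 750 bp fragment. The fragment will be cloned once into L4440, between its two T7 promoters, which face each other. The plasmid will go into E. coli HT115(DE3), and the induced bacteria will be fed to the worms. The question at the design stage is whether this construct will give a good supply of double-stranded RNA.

1. Identify where the RNA will be made. In one-tube, in vitro T7 transcription, facing promoters yield about three to seven times less duplex than outward-facing promoters with separate target copies. Here, transcription happens inside HT115(DE3).
2. Keep the single insert. In this strain, facing promoters match the outward design or give up to about twice as much for targets of roughly 260–1,500 bp, which includes yours.
3. Transform the cells, induce T7 polymerase with IPTG and feed the worms as usual, because rebuilding would add no yield.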